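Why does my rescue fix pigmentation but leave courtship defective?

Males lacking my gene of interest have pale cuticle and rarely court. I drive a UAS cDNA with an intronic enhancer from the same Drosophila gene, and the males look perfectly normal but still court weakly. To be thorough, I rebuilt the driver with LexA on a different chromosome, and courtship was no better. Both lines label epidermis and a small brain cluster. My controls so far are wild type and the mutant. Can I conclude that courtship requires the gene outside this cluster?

Best answer: Measure courtship in males that have normal gene function and carry each driver alone, with no UAS or LexAop transgene. Use as many driver copies as your rescue males have, and compare them with driver-free males of the same background.

This comes first because a piece of a gene's own regulatory DNA can cause a defect by itself. It can spare one trait and damage another, so normal pigment says little about courtship. Your rebuild changed the activator and the chromosome but kept the enhancer, and any harm done by that enhancer would have come along.

Then work through the following.

1. Compare the two lines. If both depress courtship alone, the shared fragment is the likely cause. Test a different enhancer in the same vector and landing site to check for a vector effect.

2. Plot your rescued mutants beside the driver-only males as well as wild type. If the driver makes healthy males court badly, weak rescue cannot locate the gene's action. Even a complete rescue could be hidden.

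3. Obtain a driver from an unrelated gene that covers your cluster and little else. Confirm the overlap with an endogenous reporter or intersectional label, and make sure that males carrying it alone court normally.

4. Use it to express the same cDNA in mutants, and to knock the gene down in normal males. Keep the intronic constructs out of these flies. Restored courtship in the first test and impaired courtship in the second support action in the new driver's cells. Check which of them express the gene before crediting your cluster.

5. Review any intersection or subtraction built with the suspect fragment, and retain it only for anatomy and unaffected traits.

Nobody knows how common this interference is, as the evidence is narrow. If your driver-only males court normally, missing cells become more plausible, along with timing, dose, isoform and background.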